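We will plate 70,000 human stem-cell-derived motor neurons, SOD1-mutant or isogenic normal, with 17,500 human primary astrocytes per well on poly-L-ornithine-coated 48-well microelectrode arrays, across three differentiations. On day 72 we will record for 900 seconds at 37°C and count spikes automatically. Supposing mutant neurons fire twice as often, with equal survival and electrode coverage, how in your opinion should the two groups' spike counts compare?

Spike counts depend on how many neurons lie close enough to an electrode to be detected, how often they fire and how long the recording lasts. Plating density and recording time are the same in both groups, and survival and electrode coverage are stipulated to be equal. That leaves firing rate as the source of any difference.

Astrocytes make up a fifth of the plated cells, so it is reasonable to ask whether their electrical activity could enter the count. To pull the ratio appreciably below two, they would have to produce many fast, spike-shaped events. Astrocytes do not fire action potentials, however. Their membrane potential shifts and calcium waves unfold over hundreds of milliseconds to many seconds, whereas an extracellular neuronal spike lasts roughly one or two milliseconds. Standard spike detection filters out frequencies below a few hundred hertz before applying a threshold, which removes these slow signals. The astrocytes therefore add essentially nothing to the count. They do support neuronal maturation and activity, but both groups receive the same number, and that influence is already included in the supposed firing rates.

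The recording is long enough to average over ordinary fluctuations in an active culture. As an illustration, a control well producing 10 spikes per second across its electrodes would yield 9,000 spikes in 900 seconds, and a matched mutant well would yield about 18,000. Individual wells will scatter around that ratio, so the comparison is best summarised within each of the three differentiations and then across them.

The SOD1-mutant wells should give about twice as many spikes as the isogenic normal wells, and that difference would reflect increased neuronal firing.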